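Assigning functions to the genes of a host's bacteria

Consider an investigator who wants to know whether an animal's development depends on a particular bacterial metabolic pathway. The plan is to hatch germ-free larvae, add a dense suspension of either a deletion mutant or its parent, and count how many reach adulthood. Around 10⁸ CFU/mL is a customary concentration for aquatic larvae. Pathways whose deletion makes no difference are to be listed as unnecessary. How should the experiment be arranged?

The comparison needs a small inoculum as well as the customary one. In Aedes aegypti, the E. coli fatty acid degradation mutants ΔfadE and ΔfadH support development as well as their parent at about 10⁸ CFU/mL. Started at about 10³ CFU/mL, they yield fewer adults, even when they multiply and colonise normally. The dense suspension alone would give the wrong answer about this pathway, and it could conceivably do so for others.

1. Set up mutant and parent at both concentrations, with identical food and uninoculated controls. Do this before spending effort on more sensitive measurements at the high dose.
2. Plate each inoculum to check what was delivered. The lower figure may need adjusting for the system. If the parent cannot support development there, raise it stepwise to the smallest dose that works reliably.
3. Follow individually housed larvae every day. Fourteen days is a practical period for Aedes.
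4. Count viable bacteria in the rearing water and in late larvae, using fourth instars for mosquitoes. A mutant can fail to establish from a small inoculum, as ΔfadE does under some conditions. Reduced counts call for a study of growth or colonisation before the pathway is credited with a role in development.
5. At each dose, subtract the mutant's proportion of adults from the parent's and calculate a confidence interval for that difference.
6. Confirm any deficit by restoring the gene.

With a different pathway or host, first take one apparently harmless deletion through these steps. If it lags only at the small inoculum while its counts stay normal, include that inoculum throughout the screen.

For the investigator's list, enter a pathway as unnecessary only when the interval at the low dose also excludes a biologically important loss, and record the doses and diet beside it.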